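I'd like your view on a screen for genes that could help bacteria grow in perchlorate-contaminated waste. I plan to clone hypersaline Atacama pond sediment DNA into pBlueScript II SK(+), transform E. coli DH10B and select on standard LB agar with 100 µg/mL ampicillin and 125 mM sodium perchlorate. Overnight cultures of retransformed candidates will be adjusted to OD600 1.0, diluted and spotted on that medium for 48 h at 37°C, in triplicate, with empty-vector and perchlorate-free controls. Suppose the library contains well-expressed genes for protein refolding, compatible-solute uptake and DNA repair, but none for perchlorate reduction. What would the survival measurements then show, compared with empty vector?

Clones carrying protective genes from those groups should survive better than empty vector. On perchlorate, they should give colonies further down the dilution series, while the control grows poorly or only in the densest spots. Without perchlorate, all strains should give similar counts, although heavy expression may make some colonies smaller.

A cell does not have to destroy perchlorate to tolerate it. The ion is a chaotrope that destabilises proteins and membranes, with oxidative stress and DNA damage as possible consequences. Chaperones can rescue unfolded proteins, and uptake systems can bring in stabilising solutes such as the glycine betaine in yeast extract. Repair enzymes should help to the extent that DNA damage limits survival. Not every such gene will work, particularly if it encodes only one subunit of a complex, and the size of each benefit has to be measured.

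Since you are adding a sodium salt, could you simply be selecting for salt tolerance? That would require the added salinity to be enough to stop the control from forming colonies. LB contains about 85 to 170 mM NaCl, depending on the recipe, so your plates will have roughly 0.2 to 0.3 M sodium. E. coli grows readily at that level and still grows at 0.5 M NaCl. A large loss of viability on these plates is therefore attributable to the perchlorate ion. A gene that protects against it may also protect against salt, but it is still a valid hit.

Express survival as the colony count on perchlorate divided by the count without it, and compare that ratio with empty vector across your triplicates. Because the candidates have been retransformed, a reproducible increase can be credited to the insert. You would have genes that help cells grow in the presence of perchlorate, while leaving the contaminant itself in place.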